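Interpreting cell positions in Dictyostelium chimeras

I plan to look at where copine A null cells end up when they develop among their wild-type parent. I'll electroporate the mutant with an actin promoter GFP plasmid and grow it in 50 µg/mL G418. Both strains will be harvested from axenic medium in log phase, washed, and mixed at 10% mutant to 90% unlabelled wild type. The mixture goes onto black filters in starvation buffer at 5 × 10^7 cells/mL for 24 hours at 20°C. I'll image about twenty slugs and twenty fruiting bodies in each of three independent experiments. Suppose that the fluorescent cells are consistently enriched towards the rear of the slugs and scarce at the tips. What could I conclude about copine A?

Your two populations differ in more than copine A, since only the mutant carries GFP and has grown in G418. Those differences do not cancel in the mixture, and growth history can bias Dictyostelium cell fate. To explain your result, however, labelling would have to move cells consistently away from the tip and towards the rear across independent experiments. Actin promoter GFP under G418 selection is a routine tracer, and healthy labelled wild-type cells ordinarily intermingle with their parent. Your dose is fairly high, but the cells are resistant, both strains are harvested in log phase from axenic medium, and the drug is washed away. Poor nutritional condition also tends to favour the prestalk fate, the opposite of what you would need to explain tip exclusion. A small bias is possible, but strong posterior sorting from the label alone is unlikely.

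I would also consider whether mutant cells could be present in the tips but too dim to see. Expression varies among transformants, but GFP made during growth is stable enough to persist through a day of development. Tip cells would have to lose most of that signal selectively, which is unlikely.

You can therefore reasonably conclude that cells lacking copine A are at a disadvantage in reaching or remaining in the anterior tip, and that a large majority of wild-type neighbours does not rescue them. This supports a cell-autonomous role in positioning during development. A parallel mixture containing 10% similarly selected GFP wild type would document the label's neutrality, and I would expect an even distribution. Position alone will not tell you whether the defect lies in motility, chemotaxis, adhesion or prestalk differentiation, nor that the rear cells are prespore. Their locations in the fruiting bodies, together with cell-type markers, would address fate.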